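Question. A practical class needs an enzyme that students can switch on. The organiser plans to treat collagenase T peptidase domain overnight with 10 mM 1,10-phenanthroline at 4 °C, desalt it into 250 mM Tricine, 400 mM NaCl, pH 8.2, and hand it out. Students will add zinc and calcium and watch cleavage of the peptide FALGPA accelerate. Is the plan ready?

Model answer. Leftover chelator might seem likely to capture the added metals, but desalting deals with that. The weaker assumption is that taking a part away can be undone by supplying it again. If removal also alters the structure that held the part, replacing it achieves nothing.

Here the removing agent is phenanthroline, which may distort the zinc site, although that explanation is untested. Students could see the same rate before and after addition, and conclude that the metals are irrelevant.

Chelators are not interchangeable for this domain. Overnight phenanthroline can remove about half the activity, with no recovery from zinc, calcium or both, whereas the loss caused by EDTA can be reversed. The organiser should substitute 10 mM EDTA overnight at 4 °C, desalt as planned, and have students incubate 0.1 mg/ml enzyme with 10 µM ZnCl₂ plus 10 mM CaCl₂ for 30 minutes at 4 °C. The handout should promise a change from slow to roughly four times faster, since stripped enzyme remains appreciably active. Results vary between laboratories, so the organiser should rehearse with the class batch, comparing recovery against mock-treated enzyme given both metals.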